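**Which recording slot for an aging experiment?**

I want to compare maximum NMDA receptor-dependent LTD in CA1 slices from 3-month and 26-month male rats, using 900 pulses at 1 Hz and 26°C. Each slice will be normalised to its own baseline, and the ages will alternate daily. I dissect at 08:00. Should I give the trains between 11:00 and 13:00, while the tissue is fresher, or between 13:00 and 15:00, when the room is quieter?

**Best answer**

Many people would worry about old slices having smaller starting responses, but your normalisation deals with that difference in scale.

I would look instead at your reliance on one moment to measure a maximum. If one group approaches its limit more gradually, an early test presents its lag as a lower limit. In lab-grown retina, for example, molecules that alter RNA splicing can gain effect over weeks, possibly because they enter slowly, so checking after the few days that suit flat cultures makes a good reagent look useless.

Your aged slices are the gradual responders. In the earlier slot, expect them to show about half the adult LTD or less, which you would wrongly report as lost capacity.

Take the afternoon. The ability to express this LTD builds for hours after slicing, more slowly with age, for reasons that remain unsettled. Even perfectly matched groups can therefore differ at four hours and hardly at all at six. Hold the slices at 28–30°C and start trains 5–7 hours after dissection, with times balanced between ages. Before the main series, test pilot slices earlier and later too, and make sure that LTD has stopped increasing at both ages.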